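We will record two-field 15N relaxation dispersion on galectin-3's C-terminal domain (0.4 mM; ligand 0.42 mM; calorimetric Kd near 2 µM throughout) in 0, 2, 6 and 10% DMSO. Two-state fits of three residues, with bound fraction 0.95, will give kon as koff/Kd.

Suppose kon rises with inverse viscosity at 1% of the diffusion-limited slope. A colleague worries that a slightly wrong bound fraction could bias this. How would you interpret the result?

Relaxation dispersion measures the exchange rate, kex = kon[L] + koff, so koff equals kex multiplied by the free protein fraction. Your concentrations and Kd do give about 5% free protein. However, a true bound fraction of 0.94 or 0.96 would change koff, and therefore kon, by about 20%.

Would that alter the interpretation? With the same concentrations and Kd throughout, an error in a stock concentration rescales every point alike. The trend survives, and the slope becomes roughly 0.8% or 1.2% of the diffusion limit. To create the trend, the error would have to vary with DMSO content. Viscosity changes by only about a quarter across this series, so prepare all four samples from one protein and ligand mixture to hold their ratio constant.

I would read the result as association that scales with diffusional encounter, with roughly one encounter in a hundred leading to binding. DMSO then slows binding mainly through viscosity, leaving that success rate about constant. A small shared error in bound fraction does not change this conclusion.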